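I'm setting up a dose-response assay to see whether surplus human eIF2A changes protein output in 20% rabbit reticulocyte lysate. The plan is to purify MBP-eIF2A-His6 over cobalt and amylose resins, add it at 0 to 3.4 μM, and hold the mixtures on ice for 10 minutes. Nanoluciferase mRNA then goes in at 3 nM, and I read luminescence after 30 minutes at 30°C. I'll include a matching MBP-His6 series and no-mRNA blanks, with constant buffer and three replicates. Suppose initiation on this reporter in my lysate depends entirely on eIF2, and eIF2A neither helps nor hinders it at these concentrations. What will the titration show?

The titration will be flat. Luminescence should stay at about 100% of the no-protein value from 0 to 3.4 μM MBP-eIF2A-His6, overlapping the MBP-His6 series within replicate scatter, while the no-mRNA blanks sit near instrument background.

Output is set by the lysate's eIF2-dependent initiation and the 3 nM reporter, and both are the same in every tube. If eIF2A neither helps nor hinders that process, adding more changes nothing, with or without ten minutes on ice. Constant buffer also prevents a trend from salt or glycerol.

MBP is a bulky addition, at roughly 42 kDa, so could the fusion do something that native eIF2A doesn't? When a tag interferes, it usually weakens a protein's activity, which here would still leave a flat line. To bend the curve, the fusion would have to gain a new effect on translation. Nothing in your setup suggests that, and your MBP-His6 series covers effects of the tags themselves.

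Normalise each replicate to its zero-protein reaction, and expect two horizontal lines with no IC50 or EC50 to fit.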